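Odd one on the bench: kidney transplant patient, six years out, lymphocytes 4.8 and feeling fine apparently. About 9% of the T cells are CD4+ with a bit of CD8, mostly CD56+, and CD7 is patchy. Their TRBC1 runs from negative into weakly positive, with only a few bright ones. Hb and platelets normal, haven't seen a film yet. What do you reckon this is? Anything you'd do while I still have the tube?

My best bet, from the phenotype, is a small CD4+ large granular lymphocyte expansion. These are common after transplantation, often CMV-driven, and usually indolent. It may well be clonal, but weak TRBC1 can be a staining artefact, even on benign cells. Report clonality as indeterminate, and reserve "T-cell clone of uncertain significance" for demonstrated restriction.

While you have the tube, restain with CD57 and, if available, TRBC2 alongside TRBC1. Gate tightly on the CD56+ CD8-dim cells and collect at least 200: over 85% of either isoform indicates restriction. Plot TRBC1 against CD3, since low CD3 also weakens TRBC1. Run the panel without TRBC1 too: if the weak signal persists, it's background.

Make a film today and save EDTA blood for PCR in case flow stays equivocal. This population is under 0.45 × 10⁹/L, so check the other lymphocytes, including B-cell light chains. I'd suggest CMV and EBV loads and repeat flow in three to six months, sooner with cytopenias, nodes or symptoms.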